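A movement scientist would naturally assume that volunteers told to stop compensating for a rotated cursor do so, leaving only unconscious adaptation. Some deliberate aiming probably persists, however, and when aiming is strong, that remnant passes for improved unconscious learning.

Likewise, clipping one residue from a docking tail of the yeast proteasome, a protein-degrading machine, supposedly disables that tail. For the subunit Rpt2, the complex stays together, possibly through remaining contacts. In both cases, an assumed zero seems to retain some activity.

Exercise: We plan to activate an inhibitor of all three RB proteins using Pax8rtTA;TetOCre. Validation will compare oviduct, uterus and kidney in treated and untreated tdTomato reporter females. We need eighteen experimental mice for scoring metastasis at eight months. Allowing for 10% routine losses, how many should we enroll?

Solution: Answering twenty assumes that Cre is silent in every unexamined organ. Residual activity matters wherever something magnifies it, and here the magnifier is cell division after permanent recombination. This driver is known to recombine in thymic epithelium without doxycycline, even when the oviduct is clean. With RB family inactivation, expect enlarged thymi to kill nearly all mice within about two months.

Extra animals won't rescue this design. Choose validation tissues by where the mutation could do harm, adding thymus from six treated and six never-treated reporter mice, co-stained for keratin. If it is labeled, pilot the real genotype. If overgrowth follows, validate another driver before calculating enrollment.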